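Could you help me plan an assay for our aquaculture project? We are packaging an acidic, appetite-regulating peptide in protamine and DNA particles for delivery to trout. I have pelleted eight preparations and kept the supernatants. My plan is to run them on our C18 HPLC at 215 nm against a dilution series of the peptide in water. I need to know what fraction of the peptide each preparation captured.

Add protamine to every vial first. Mix 190 µL of each standard or particle-free supernatant with 10 µL of 1.5 mg/mL protamine, and calibrate with pre-spike concentrations. Without protamine, acidic peptide can linger in the HPLC until the next injection, even with a stronger gradient. Your water standards would read low, making capture look poorer than it is.

This 75 µg/mL spike rests on one peptide and one system, so verify that a protamine-only blank after your highest spiked standard shows negligible peptide. Mixtures must stay clear, and protamine must elute separately.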